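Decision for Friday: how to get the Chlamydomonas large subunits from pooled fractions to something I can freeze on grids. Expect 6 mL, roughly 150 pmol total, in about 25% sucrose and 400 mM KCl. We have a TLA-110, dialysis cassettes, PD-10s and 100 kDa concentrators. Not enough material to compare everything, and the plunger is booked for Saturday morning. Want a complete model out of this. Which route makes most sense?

I'd dilute once and use the 100 kDa concentrators, lowering the salt but keeping some sucrose. Without it, free large subunits can aggregate and lose peripheral order, even on carbon. Aim for about 12% while concentrating and 1.2% on the grid, as starting points for Chlamydomonas. Your 150 pmol is only about 0.3 mg, but even 50% recovery in 100 µL gives 750 nM, which is enough.

- Make a diluent of 20 mM HEPES pH 7.5, 40 mM KCl, 5 mM magnesium acetate, 1 mM DTT and 9.4% sucrose, and rinse one device with it.
- Add 30 mL to your pool, giving 12% sucrose and 100 mM KCl. Spin at about 2,000 to 3,000 g at 4 °C, mixing every five to ten minutes so particles don't pile up on the membrane. Skip further washes.
- Finish at 50 to 100 µL, in a smaller device if needed, rinse the membrane with the retentate, and spin for ten minutes at 15,000 g. Measure the yield, taking one A260 unit as roughly 30 pmol.
- On Saturday, dilute tenfold into sucrose-free grid buffer, such as 20 mM HEPES pH 7.5, 100 mM potassium acetate, 5 mM magnesium acetate and 1 mM DTT.

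Subunits can also lose their stalks at the air-water interface, or adopt preferred orientations. I'd mainly use grids with 2 nm continuous carbon at 80 to 150 nM, waiting 30 seconds before blotting. If material allows, reconcentrate some diluted sample for a few unsupported grids at 400 to 600 nM. As insurance, treat one aliquot with 0.05% glutaraldehyde for ten minutes on ice and quench with Tris just before plunging.

Pelleting is the better choice if your concentrators have a record of losing ribosomes. Dilute twofold, spin in the TLA-110 at 80,000 rpm for two hours, and resuspend gently in 50 µL of grid buffer with 12% sucrose. Dialysis swells the sample and PD-10s dilute it, so both still leave you concentrating.

Check a little by negative stain on Friday, and keep the rest on ice overnight. If peripheral rRNA is missing from the map, try more sucrose before calling it flexible.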